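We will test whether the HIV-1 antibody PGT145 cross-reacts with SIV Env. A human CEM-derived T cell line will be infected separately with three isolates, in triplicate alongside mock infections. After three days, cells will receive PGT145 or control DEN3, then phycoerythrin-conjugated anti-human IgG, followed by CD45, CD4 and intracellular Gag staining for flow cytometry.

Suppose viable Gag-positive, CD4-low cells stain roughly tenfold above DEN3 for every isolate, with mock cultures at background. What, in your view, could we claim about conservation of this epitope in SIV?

I first want to know what separates the positive cells from their controls besides Env recognition. Infection could make cells stickier, but DEN3 and the same secondary antibody on infected cells should register that. PGT145 could bind a host component that DEN3 ignores, but then I would expect the mock cultures to stain. What remains is an infection-induced host ligand recognised specifically by PGT145, and it would have to give a tenfold signal on viable cells. Env is a much likelier explanation.

Next I wonder about the human cell line, because neither control cancels a difference between human and monkey glycosylation, and PGT145 depends partly on glycans at the trimer apex. Could these cells create the site? The positions of N-linked glycans are encoded by the virus, and human and macaque T cells process them with broadly similar machinery. PGT145 also has to reach between those glycans to contact basic residues in a properly assembled trimer. Differences in processing could alter binding strength, but they would have to create an otherwise absent protein and glycan surface on all three isolates to overturn the reading. I think that is unlikely. Infected primary macaque cells would be needed mainly for a quantitative claim about binding in that host.

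Finally, I consider how far three isolates can take the claim. Close relatives would support conservation within their lineage, while divergent isolates would support wider conservation. Similar staining also need not mean similar affinity, since brightness depends on Env abundance and antibody saturation.

I would claim that PGT145 cross-reacts with cell-surface Env from all three SIV isolates, indicating that the essential features of its V2 apex epitope are conserved between HIV-1 and these viruses. I would name the isolates and their lineages, without extending the claim to every SIV or to neutralisation, which needs its own assay.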